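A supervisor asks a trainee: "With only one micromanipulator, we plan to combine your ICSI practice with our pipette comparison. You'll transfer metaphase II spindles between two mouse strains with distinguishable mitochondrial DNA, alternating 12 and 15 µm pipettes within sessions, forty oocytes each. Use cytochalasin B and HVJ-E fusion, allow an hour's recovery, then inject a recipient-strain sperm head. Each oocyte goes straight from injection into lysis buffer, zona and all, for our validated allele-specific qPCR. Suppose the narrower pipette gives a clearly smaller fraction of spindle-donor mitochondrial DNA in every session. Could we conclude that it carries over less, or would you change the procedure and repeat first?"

I am measuring donor mitochondrial DNA as a fraction of everything in the tube, so I need to ask whether anything besides carryover could lower that fraction consistently with the narrower pipette.

The added ICSI is my first suspect. A sperm head brings few if any mitochondrial genomes, against the oocyte's hundred thousand or more, and they are recipient type in both groups. My injections may damage some oocytes, but each goes straight into lysis buffer, so there is no selection for survival and no time for differential replication or segregation. A little leakage could add scatter, but I see no reason for it to track the earlier pipette size. My technique will improve with practice, and alternating pipettes within sessions spreads that improvement across both groups.

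Keeping the zona means I also collect whatever lies beneath it. A recipient polar body adds only a little recipient DNA. An unfused karyoplast would matter more, since I would count donor DNA that never entered the oocyte. However, HVJ-E fusion is normally complete well within the hour, and a failure would be visible when I position the oocyte to avoid the spindle during injection. Even then, its donor DNA would be material that the pipette had carried across.

Could the denominator explain it? Enucleation removes only a small percentage of the recipient cytoplasm, so differences there would barely shift the ratio, whereas donor copies scale with the cytoplasm surrounding the transferred spindle. The qPCR is validated, and both groups share the same strains, cytochalasin B and fusion treatment.

I see little risk that a clear difference repeated in every session would be an artifact of combining the two exercises. I would keep the procedure and conclude, without repeating first, that the 12 µm pipette carries over less donor mitochondrial DNA at transfer.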